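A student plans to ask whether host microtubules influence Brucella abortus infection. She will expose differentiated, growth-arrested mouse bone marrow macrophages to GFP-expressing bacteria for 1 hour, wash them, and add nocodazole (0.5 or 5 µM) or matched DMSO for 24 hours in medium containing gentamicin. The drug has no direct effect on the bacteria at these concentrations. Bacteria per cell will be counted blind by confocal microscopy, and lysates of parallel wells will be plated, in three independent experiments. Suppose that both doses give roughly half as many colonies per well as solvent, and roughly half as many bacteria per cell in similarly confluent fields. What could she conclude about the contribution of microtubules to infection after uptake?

Because nocodazole is added after exposure and washing, both groups start with equivalent uptake. DMSO is matched, GFP is common to both, and direct antibacterial action is excluded. The remaining question is whether the treatment changes what gets counted.

Nocodazole can arrest division and loosen attachment, so washing could leave fewer macrophages and hence fewer colonies. Explaining the result that way would require losing about half the cells. These macrophages are already growth-arrested, the fields are similarly confluent, and bacteria per cell fall as much as colonies per well. Selective loss of heavily infected cells remains possible, but has no support here. Agreement between imaging and plating also argues against altered lysis, clumping or GFP visibility.

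Gentamicin is not perfectly excluded from macrophages, since it enters slowly by pinocytosis and freely through damaged membranes. Nocodazole would have to increase its access to bacteria enough to halve the burden. However, microtubule disruption tends to reduce fluid uptake and onward delivery, and toxic membrane leakage should worsen over a tenfold dose increase and thin the monolayer. Equal effects at both doses fit better with a saturated action on microtubules.

She could reasonably conclude that intact, normally dynamic host microtubules support B. abortus infection after uptake, with disruption reducing the intracellular burden by about half at 24 hours. The contribution is partial under these conditions. This single endpoint does not distinguish poorer survival from slower replication, or establish that vacuole trafficking is the step affected.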